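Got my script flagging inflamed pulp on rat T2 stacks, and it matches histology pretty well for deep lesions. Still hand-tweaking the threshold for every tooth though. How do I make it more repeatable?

Normalize each scan to an internal reference, then fit one threshold against histology and lock it. Raw T2-weighted intensity shifts with gain and coil position, which is probably what you're correcting by hand.

1. Keep TR, TE, voxel size and coil placement fixed, and apply N4 bias correction (available in SimpleITK), especially with a surface coil.
2. Define the pulp independently of its brightness, ideally from registered CT. Drop voxels that are mostly dentin, and analyze root tips separately because they can be bright while the apices are still open.
3. Divide pulp intensity by the median of a standard deep masseter region at a similar distance from the coil, avoiding fat and vessels. A sound contralateral molar also works if you always have one and match the region, and it controls for age. Avoid normalizing to the same pulp, which hides diffuse inflammation, or using Otsu per tooth, which splits even healthy pulp in two.
4. Score how far the brightness spreads, since the bright area can widen with inflammation while the peak barely changes. Sound horns are routinely bright in young rats, so report horn-only signal as indistinguishable from normal. Try the fraction of coronal pulp above a threshold set from sound teeth of the same age, though this measure needs validating.
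5. Sweep the cutoff for that fraction against blinded histology scores, including healthy teeth and shallow lesions. The healthy mean plus two standard deviations is a reasonable start, and Youden's index can pick the final value.
6. Fix a minimum cluster size, perhaps three connected voxels, to suppress noise.
7. Validate by leaving out one rat at a time, since teeth from one animal aren't independent, and check that sound teeth stay negative. Report deep and shallow lesions separately, as mild inflammation can look like a normal horn and needs histology.
8. Rescan a few animals after repositioning to see whether the same regions get flagged.

For a quick first test, plot your hand-picked thresholds against each scan's muscle signal. If they're roughly proportional, normalization will remove most of the tweaking, and the slope gives you a starting intensity threshold.

If it still drifts between sessions, try multi-echo T2 mapping, which takes longer but largely removes gain and coil sensitivity effects. Either way, have the script flag unusually dark pulp under deep lesions for review, especially beside exposures, because severely inflamed or necrotic tissue can lose brightness and pass as healthy.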